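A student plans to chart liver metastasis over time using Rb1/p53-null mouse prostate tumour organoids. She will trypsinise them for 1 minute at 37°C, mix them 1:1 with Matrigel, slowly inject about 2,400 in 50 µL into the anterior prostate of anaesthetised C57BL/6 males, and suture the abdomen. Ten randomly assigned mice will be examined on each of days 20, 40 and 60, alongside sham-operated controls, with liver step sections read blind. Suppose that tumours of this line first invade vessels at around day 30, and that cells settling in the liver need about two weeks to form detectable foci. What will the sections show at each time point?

From the organoid's perspective, one minute in trypsin loosens its surface contacts but leaves a living cluster. It then waits in cold Matrigel, which it should tolerate if injections follow promptly. Within minutes of entering the prostate, the gel warms and sets around it, and the cells spend the following days recovering and growing locally.

The main threat to the timetable is that injection could force cells into torn vessels, starting the metastatic clock on day 0. To produce early foci, however, these cells would have to enter a vein, survive the circulation, pass the lungs and colonise the liver. Slow delivery of clusters in a setting gel makes that unlikely in more than an occasional mouse. Leakage is more plausible, but would chiefly produce peritoneal or capsular implants, which sections can distinguish from parenchymal metastases.

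Cells leaving around day 30 should therefore form detectable foci from about day 44. Day 20 livers should be negative. Day 40 livers should also be negative or nearly so, since any settled cells have had at most about ten days to grow. Day 60 should show foci of varying sizes, though not necessarily in every mouse, and shams should remain clear. The sections will thus place detectable onset between days 40 and 60.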